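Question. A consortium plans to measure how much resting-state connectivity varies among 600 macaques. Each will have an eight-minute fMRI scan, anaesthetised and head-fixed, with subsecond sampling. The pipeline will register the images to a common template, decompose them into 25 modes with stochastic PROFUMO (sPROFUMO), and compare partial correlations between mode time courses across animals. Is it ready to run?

Model answer. Head motion is the customary objection, but anaesthesia and fixation should keep it small. The weaker point is that the number of underlying signals has been declared without a test.

A model given too few parts makes its remaining parameters account for whatever is missing. In slow DNA polymerase reactions, a one-site curve can fit cleanly yet understate nucleotide affinity, possibly because its midpoint absorbs the effect of a second nucleotide.

Here each broad network gets one time course. If it contains several distinct signals, their mixture can create spurious connections that differ between animals, exaggerating individual variation.

This is probably why, in large human cohorts, raising sPROFUMO from about 25 to 100–150 modes makes connectivity sparser and far more alike across subjects, even with short scans. Larger fits retain the broad networks and add overlapping modes for their subcomponents. In macaques that is only a suspicion, so the plan needs fits at 100 and 150 beside the original. Count the non-empty, non-artefactual modes at group and animal level, since classic PROFUMO can eliminate all but about 40 and using sPROFUMO may not suffice. If the extra modes survive, compare between-animal consistency across fits. It should rise if merging was inflating the variation.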